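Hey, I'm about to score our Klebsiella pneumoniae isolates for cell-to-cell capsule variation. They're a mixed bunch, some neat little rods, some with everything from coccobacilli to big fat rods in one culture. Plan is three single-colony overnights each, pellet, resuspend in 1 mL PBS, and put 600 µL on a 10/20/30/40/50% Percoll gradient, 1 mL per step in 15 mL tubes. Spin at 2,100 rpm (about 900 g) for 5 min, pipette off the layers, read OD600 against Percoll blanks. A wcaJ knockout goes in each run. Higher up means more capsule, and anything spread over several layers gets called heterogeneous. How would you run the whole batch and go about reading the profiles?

I'd lengthen the spin before running the batch, because as planned you could call isolates heterogeneous just for having mixed cell sizes. Start at about 3,000 g for 30 minutes with the brake off, and compare that with 60 minutes using a uniform isolate, a very pleomorphic one and the knockout. Use a time after which the profiles stop changing.

Height reports capsule through buoyant density, but only once cells have reached the interface they can't sink through. Until then, their speed goes roughly with diameter squared. As a rough estimate, a 1 µm cell that is 0.05 g/mL denser than its surroundings travels about half a centimetre in five minutes at 900 g, while a 2 µm cell travels about two centimetres. Your gradient is around three centimetres deep or more. Coccobacilli would lag and look heavily capsulated while fat rods moved ahead, even at identical density. The wcaJ knockout marks where capsule-free cells go, but can't control for another isolate's size range.

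Once the bands are stable, run your three cultures per isolate, collect every fraction including the pellet, and express each as a share of total recovered OD times volume, using matched Percoll blanks. Call heterogeneity when the spread repeats across cultures and exceeds that of a uniform control, since one population can straddle adjacent steps. For those isolates, check upper and lower fractions with India ink to confirm that capsule thickness differs.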